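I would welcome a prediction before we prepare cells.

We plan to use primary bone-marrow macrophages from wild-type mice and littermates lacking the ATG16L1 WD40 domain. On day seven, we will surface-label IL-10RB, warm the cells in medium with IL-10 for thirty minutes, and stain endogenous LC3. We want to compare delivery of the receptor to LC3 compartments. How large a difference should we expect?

You are asking about a rate, but your coverslips will show an amount. The two part company whenever material leaves during the measurement. Fly cells taking up fluorescent dextran start expelling it within minutes, so a drug that slows both directions can appear to do nothing after long labelling.

For you, entry means reaching LC3, and exit means moving on or being degraded. In engineered cells, IL-10 alone gives hardly any IL-10RB/LC3 overlap, probably because exit follows so soon. I suspect that both your genotypes will be near background, tempting you to conclude that macrophages don't use the domain. That is an extrapolation, since the thin evidence available relies on ectopic LC3B.

Test it by splitting each preparation and giving half bafilomycin A1, initially 75–100 nM for one to two hours. Keep it present during labelling on ice and stimulation with about 50 ng/ml IL-10. You may know that it inhibits LC3-associated phagocytosis, which also needs the WD40 domain, but shared dependence does not imply shared drug sensitivity. In engineered cells, it makes the receptor's WD40-dependent overlap visible. If that carries over, your treated wild-type cells should pull ahead of the mutants. Estimate chance overlap by shifting one channel, and take the size of the difference from this pilot.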